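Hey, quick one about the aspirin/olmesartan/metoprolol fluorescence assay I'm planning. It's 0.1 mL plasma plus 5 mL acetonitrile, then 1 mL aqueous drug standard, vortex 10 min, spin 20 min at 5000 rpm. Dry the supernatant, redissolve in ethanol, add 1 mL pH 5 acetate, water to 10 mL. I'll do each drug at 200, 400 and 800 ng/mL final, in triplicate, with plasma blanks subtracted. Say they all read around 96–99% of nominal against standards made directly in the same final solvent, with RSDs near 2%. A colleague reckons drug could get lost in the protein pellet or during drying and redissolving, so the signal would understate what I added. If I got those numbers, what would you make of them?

I'd take them as good recovery and repeatability for all three drugs across 200–800 ng/mL, and carry on with the method.

Your comparison already tests your colleague's suggestion. The spiked samples go through precipitation, drying and redissolving, while the solvent standards skip those steps, so drug left in the pellet or on the tube would show up as a shortfall. Yours is only 1–4%, comparable to your 2% scatter. For a substantial loss to be hiding, something would have to add back almost exactly the missing signal for three different drugs at three concentrations. You've subtracted plasma background, and a leftover constant signal couldn't offset a proportional loss across a fourfold range anyway.

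High recovery also makes chemical sense. A 0.1 mL plasma sample contains only about 7 mg of protein, and that much acetonitrile denatures it, leaving a tiny pellet that traps very little of your roughly 6 mL of liquid. Report 96–99% recovery with RSDs near 2%; you don't need a correction factor or a second extraction.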